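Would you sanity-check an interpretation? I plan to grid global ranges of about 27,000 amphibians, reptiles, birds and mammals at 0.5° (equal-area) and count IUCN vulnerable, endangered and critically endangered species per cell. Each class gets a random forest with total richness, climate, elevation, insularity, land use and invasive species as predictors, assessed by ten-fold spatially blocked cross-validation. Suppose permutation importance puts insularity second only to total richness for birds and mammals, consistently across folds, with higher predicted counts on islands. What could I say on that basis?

Let's ask what counting threatened species relies on. The Red List approach grew up around well-studied birds and mammals, and assumes that we know enough to map and classify most species. Data-deficient species, often tropical and possibly threatened, strain that assumption. But our claim concerns the groups that fit it best: under 1% of birds and roughly 15% of mammals are data deficient. To erase the island signal, the uncounted threatened species would have to be numerous and disproportionately continental. There are too few such birds, and many poorly known mammals live on islands such as New Guinea and Sulawesi. Reversal is unlikely.

Next, small ranges help species qualify as threatened, and island endemics have small ranges. Is our result just a definition? That would require listings to rest mostly on area alone, whereas the main range criterion also requires conditions such as decline or fragmentation. Restricted range is also a real route to extinction, so it is part of what insularity represents.

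Finally, permutation importance is cleanest with independent predictors, and insularity overlaps with invasive species. They can share credit, which limits causal ranking, but that wouldn't create an island excess recurring across held-out regions.

So we can say that, for birds and mammals, insularity is the strongest predictor after richness among those tested, and island cells hold more threatened species than their richness and measured environment would otherwise predict. That is consistent with heightened island vulnerability, though it doesn't separate small ranges, introduced predators and other mechanisms.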